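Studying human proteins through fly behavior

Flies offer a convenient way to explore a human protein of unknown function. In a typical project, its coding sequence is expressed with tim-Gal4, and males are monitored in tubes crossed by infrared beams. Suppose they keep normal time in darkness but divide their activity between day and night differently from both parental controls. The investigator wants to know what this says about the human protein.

It may say nothing about that protein in particular. Unrelated proteins driven by tim-Gal4 can also alter day/night activity with period and rhythm strength preserved. Parental controls miss this because they lack the burden of producing a Gal4-driven protein.

The informative comparison is therefore between expressing flies. Record the human construct beside driven lacZ and luciferase, matching background, copy number and ideally insertion site. Compare (D − N)/(D + N), where D and N are each fly's mean day and night activity. Assign a function only when the human protein differs consistently from both reporters and its parental controls.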